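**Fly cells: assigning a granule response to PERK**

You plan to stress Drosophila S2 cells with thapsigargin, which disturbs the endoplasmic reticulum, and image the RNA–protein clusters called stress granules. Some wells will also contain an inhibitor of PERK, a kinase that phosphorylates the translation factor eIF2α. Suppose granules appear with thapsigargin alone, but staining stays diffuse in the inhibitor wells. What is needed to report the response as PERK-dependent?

**Interpretation.** Diffuse staining does not show that signaling stopped. In rat NRK-52E kidney cells, the PKR inhibitor C16 at 5 μM prevents granules despite undiminished eIF2α phosphorylation, and drives the RNA-binding proteins HuR and TIA-1 into the cytoplasm. That finding is not established for fly cells or PERK inhibitors, but anything similar would make your images misleading.

**Check.** Run solvent, inhibitor, thapsigargin and the combination under your own conditions. Above all, measure phosphorylated relative to total eIF2α. Score an endogenous granule marker. With an antibody validated in flies, also stain a nuclear HuR relative and calculate mean nuclear intensity divided by mean cytoplasmic intensity. A decrease against the matching inhibitor-free wells signals relocation.

**Action.** When granules form normally on repetition, continue with standard controls and log any relocation. When they vanish but phosphorylation remains, do not attribute the loss to weaker eIF2α signaling, even if nothing relocates. First see whether a lower, still inhibitory dose or PERK RNA interference resolves the mismatch. When both decline, verify by depleting PERK before reporting dependence.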